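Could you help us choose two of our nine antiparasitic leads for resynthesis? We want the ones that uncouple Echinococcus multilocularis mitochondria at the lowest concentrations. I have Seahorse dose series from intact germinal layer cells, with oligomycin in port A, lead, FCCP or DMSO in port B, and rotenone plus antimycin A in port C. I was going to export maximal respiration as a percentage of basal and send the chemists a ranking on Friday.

Build the ranking from uncorrected rates. Your export treats everything left after port C as non-mitochondrial, but these cells can be unresponsive to rotenone plus antimycin A even though FCCP stimulates them. Corrected basal respiration would then be near zero, and noise in that denominator would pick your winners.

1. Check port C first. The insensitivity rests on one laboratory's observation, so run inhibitors beside vehicle and verify the stocks on mammalian cells. Keep the correction only if respiration drops to a clear plateau.
2. Otherwise, take the readings on either side of port B and calculate **(after − before)/before** for each well. The earlier reading must sit well above cell-free background.
3. Plot this against concentration, alongside each plate's DMSO and FCCP, for at least three independent experiments. Locate every lead's own peak, since equally tall peaks can occur at very different doses.
4. Treat fresh cells with the front-runners for an hour, stain with TMRE, and compare fluorescence per aggregate area with both controls.

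Send the chemists the two that raise respiration at the lowest concentrations and also depolarize the mitochondria.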